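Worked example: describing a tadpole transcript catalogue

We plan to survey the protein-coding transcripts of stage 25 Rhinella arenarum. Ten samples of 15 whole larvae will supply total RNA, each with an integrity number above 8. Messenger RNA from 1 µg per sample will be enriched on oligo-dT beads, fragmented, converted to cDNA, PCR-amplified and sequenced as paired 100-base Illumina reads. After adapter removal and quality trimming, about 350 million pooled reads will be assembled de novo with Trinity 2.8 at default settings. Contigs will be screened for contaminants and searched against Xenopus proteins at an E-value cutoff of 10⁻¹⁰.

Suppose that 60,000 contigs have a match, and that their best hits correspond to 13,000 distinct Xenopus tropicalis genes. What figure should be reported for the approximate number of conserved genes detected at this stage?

I'll picture myself as a messenger RNA in one of these tadpoles. Netting and handling might change my abundance over a few minutes, especially if I encode a stress protein, but they would hardly change which thousands of genes are represented across whole larvae. Once the tissue is lysed, my danger is degradation, and integrity numbers above 8 suggest I have mostly escaped it. My poly(A) tail catches on a bead, and I am fragmented, copied and read. If I lack a tail, as many histone messages do, I may be left behind, but that affects few genes.

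My more uncertain moment comes in Trinity, where I must be rebuilt without a genome. If I am rare, I may come back in pieces or not at all. With 150 larvae contributing alleles, I may emerge as several contigs, or be merged with a close relative. Could that spoil the count? It would have to erase or misassign thousands of genes. With 350 million reads, even a message contributing one read per million gets about 350 reads, or roughly 17-fold coverage of a 2 kb transcript. I also needn't be complete to be recognised, since a decent stretch of conserved coding sequence will pass the cutoff. Losses should fall mainly on very rare or divergent messages.

If I do return as five contigs, they will usually hit the same Xenopus gene and be counted once. Toad-specific duplicates may collapse together, and some fragments may hit different paralogues, but these should be modest errors in opposite directions. A total of 13,000 out of roughly 21,000 Xenopus protein-coding genes is plausible for whole larvae.

I would report approximately 13,000 conserved protein-coding genes detected at stage 25, defined as distinct X. tropicalis best-hit genes at an E-value cutoff of 10⁻¹⁰. The 60,000 figure counts matching contigs, including isoforms, alleles and fragments.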